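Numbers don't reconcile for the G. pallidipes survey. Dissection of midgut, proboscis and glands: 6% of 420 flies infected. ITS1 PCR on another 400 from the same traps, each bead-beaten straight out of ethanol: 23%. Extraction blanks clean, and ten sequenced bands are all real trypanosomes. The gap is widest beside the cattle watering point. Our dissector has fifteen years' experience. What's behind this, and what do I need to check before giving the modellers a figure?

The likeliest cause is trypanosome DNA in blood meals. Whole-fly PCR detects parasites swallowed from infected cattle even if they never establish, which fits both the real sequences and the watering point. That DNA can linger in the abdomen for about a week, so even hungry-looking flies may carry it. PCR also finds light infections that an excellent dissector will miss, so some gap is normal.

Since those flies are already homogenised, test the positive extracts and a similar number of negatives from the same traps for vertebrate cytochrome b or cattle DNA. If positives are concentrated among flies containing blood, within each site, blood meals are implicated. Excluding those flies won't reliably correct the figure, because parasite DNA may outlast detectable blood. Also check that the two groups match in sex, collection dates and inclusion of tenerals.

If you have spare flies or can collect again, run PCR on the head plus proboscis of 100 to 200, testing abdomens separately. Heads probably clear meal residue in about a day, yet yield T. vivax, T. congolense and even T. brucei, making them a better proxy for infection. Abdomen-only positives may be residue or immature midgut infections. The sensitivity of heads is uncertain, so also dissect some fresh flies and run PCR on each one's head with proboscis, glands and midgut separately, recording visible blood and bleaching and rinsing instruments between organs. That shows what each method misses.

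For now, give the modellers both figures, labelled as microscopically detected infection, 6% (95% interval about 4 to 9%), and whole-fly trypanosome DNA detection including meal residue, 23% (about 19 to 27%), noting that trap clustering widens both intervals. If they need the infectious fraction, use only mature infections from the dissection records, split by trypanosome group, as a conservative estimate.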